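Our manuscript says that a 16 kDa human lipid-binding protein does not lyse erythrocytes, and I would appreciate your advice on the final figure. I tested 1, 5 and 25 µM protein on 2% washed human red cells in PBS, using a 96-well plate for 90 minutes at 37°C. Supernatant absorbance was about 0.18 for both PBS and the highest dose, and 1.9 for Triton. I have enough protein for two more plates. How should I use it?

Spend the first plate on a comparison with bovine serum albumin (BSA). Your PBS reading is nearly a tenth of full lysis. Washed cells can break down in protein-free buffer, and your protein may suppress that background while adding lysis of its own. Activity up to about that size could be hidden.

1. Prepare BSA at 1, 5 and 25 µM in the identical buffer. Because BSA is about four times heavier, include a mass-matched series too.
2. Run these beside your protein, PBS and Triton, and collect time-zero supernatants.
3. For each dose, plot 100 × (A_protein − A_BSA) / (A_Triton − A_BSA), where A is absorbance. Display PBS separately. The gap between PBS and BSA cannot be predicted reliably, so this plate must establish it.
4. If BSA climbs well above time zero, adjust its concentration, use fresher blood or incubate for less time.

Use the second plate to confirm the outcome. If a small excess appears, repeat the dose series with another inert protein, since yours might just be less protective than albumin.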